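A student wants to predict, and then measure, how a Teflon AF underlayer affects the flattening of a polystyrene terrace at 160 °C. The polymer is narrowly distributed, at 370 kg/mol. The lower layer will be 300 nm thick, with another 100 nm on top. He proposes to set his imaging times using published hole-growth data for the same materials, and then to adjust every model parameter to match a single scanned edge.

**1. Are hole-growth data suitable?**

No. These chains slip during levelling, but dewetting suggests about a hundred times their levelling slip length b of roughly 350 nm.

**2. What timing should he try?**

He should divide no-slip times by 1 + 3b/h₀, about four for his mean thickness h₀ of 350 nm.

**3. How should he measure b?**

One profile confounds slip with viscosity, so he should anneal an identical film on silicon alongside. Fitting that without slip gives surface tension over viscosity. He should fix this ratio and the thicknesses, then fit only b on Teflon AF.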